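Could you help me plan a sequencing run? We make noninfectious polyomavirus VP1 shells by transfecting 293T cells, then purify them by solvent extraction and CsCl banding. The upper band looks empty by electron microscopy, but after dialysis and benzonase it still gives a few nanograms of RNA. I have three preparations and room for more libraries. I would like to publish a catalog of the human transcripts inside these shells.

Spend the spare libraries on capsid-free cells, because cellular RNA can survive your entire purification and could dominate those nanograms. Make three new preparations, each beside an equal number of mock-transfected cells. Draw each mock fraction at exactly the upper band's height, visible or not, and handle it identically through sequencing. Build your catalog from the ratio of shell to mock counts per million, initially requiring at least eightfold with adjusted p below 0.01. Call those transcripts candidates, and describe anything unenriched, including rRNA, as indistinguishable from background.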